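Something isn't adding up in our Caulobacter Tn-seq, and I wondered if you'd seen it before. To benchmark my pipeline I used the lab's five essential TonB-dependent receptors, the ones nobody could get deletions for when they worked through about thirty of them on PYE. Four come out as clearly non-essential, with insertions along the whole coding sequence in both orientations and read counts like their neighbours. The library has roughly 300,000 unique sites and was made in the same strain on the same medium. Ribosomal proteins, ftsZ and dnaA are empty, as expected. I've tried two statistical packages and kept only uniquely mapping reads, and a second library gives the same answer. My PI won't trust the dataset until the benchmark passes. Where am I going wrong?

Your pipeline is probably right and the benchmark wrong. Failing to get a deletion doesn't establish essentiality, whereas two dense libraries with the expected empty genes are strong evidence that those four receptors are dispensable on PYE. A problem with a construct or locus recurs on every attempt, and in a family where few genes are essential, technical failures can easily outnumber the essential genes.

1. Rebenchmark against the published Caulobacter essential gene set, and look up your five there. Show your PI the overall agreement alongside insertion plots.

2. Check the old deletion records. No integrants suggests a construct or delivery problem. Sucrose-resistant colonies that remain kanamycin resistant indicate inactive sacB. All wild-type resolvants can reflect unequal arms or too few colonies screened.

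3. Retry one or two with sequence-verified, in-frame constructs and balanced arms of 600 to 1,000 bp. Resolve integrants from each side on 3% sucrose and screen about 50 kanamycin-sensitive colonies. A clean deletion settles it.

4. If you still get only wild type, repeat with a complementing plasmid. Deletion only with the plasmid suggests a real requirement in pure culture, perhaps masked by cross-feeding in the pool. Failure even with it points to the construct or removal of a neighbour's essential element. CRISPRi is a quick independent check.

The fifth receptor remains a good candidate if it is clearly depleted of insertions, but confirm it with a depletion strain before calling it essential. If the failed deletion is the only evidence, list it as undetermined.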